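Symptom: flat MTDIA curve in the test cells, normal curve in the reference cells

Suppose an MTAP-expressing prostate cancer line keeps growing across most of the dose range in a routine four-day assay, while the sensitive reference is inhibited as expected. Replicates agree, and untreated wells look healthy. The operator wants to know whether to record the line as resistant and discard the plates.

Likely cause: The exposure is too short. In medium supplemented with methylthioadenosine (MTA), prostate cancer lines look resistant at four to six days but respond to nanomolar MTDIA by day 12. A good reference curve rules out inactive drug. It does not establish the time another line needs.

Action:

1. Set up triplicate cultures with vehicle, 100 nM MTDIA, 20 µM MTA, and both compounds. Do not omit MTA, since these cultures stay insensitive without it even after 12 days.
2. Change the medium and compounds every 48 hours.
3. Every four days, trypsinize, count about 2% of the cells by trypan blue exclusion, and transfer the rest to a larger vessel.
4. Continue through day 12. A negative on day 8 can still come from a sensitive line, and an MTAP blot is no guide to when to stop.

Decision: Leave the resistance entry blank until the final count. Expect a slow responder to have clearly fewer cells in the combination than in MTA alone, and record it as sensitive when it does.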